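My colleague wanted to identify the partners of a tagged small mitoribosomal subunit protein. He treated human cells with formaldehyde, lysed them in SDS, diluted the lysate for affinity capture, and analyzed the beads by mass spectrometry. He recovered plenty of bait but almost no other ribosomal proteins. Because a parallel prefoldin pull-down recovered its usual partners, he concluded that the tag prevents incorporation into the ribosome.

First check whether this fixation holds the untagged mitoribosome together. Blot unheated SDS extracts of fixed parental cells for several small-subunit proteins. If they remain monomeric, the pull-down cannot reveal whether the tag affects assembly. SDS strips away partners that lack covalent links, and formaldehyde can preserve cytosolic prefoldin while failing to secure a mitochondrial matrix complex. Evidence for this weakness is limited, which makes the control necessary. Before redesigning the construct, test whether the tagged protein sediments with the small subunit on a native sucrose gradient.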